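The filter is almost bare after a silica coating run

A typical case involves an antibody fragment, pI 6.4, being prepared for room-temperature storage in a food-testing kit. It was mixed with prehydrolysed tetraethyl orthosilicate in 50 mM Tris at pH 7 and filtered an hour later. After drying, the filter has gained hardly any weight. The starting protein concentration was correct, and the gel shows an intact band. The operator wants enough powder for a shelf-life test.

The likeliest cause is the buffer. With acidic or near-neutral proteins, particles formed in Tris can remain far smaller than the filter pores. Weak attraction between protein and silica is suspected, and attaching a basic domain is no dependable cure. Adding magnesium can disguise the fault by producing solid while most protein goes uncaptured.

To correct it, move fresh protein into 50 mM glycine at pH 7.4, containing neither Tris nor additives. This can raise capture from almost none to almost all. Track the pH, which glycine controls poorly in this range.

Verify the remedy on a small scale, since experience with it is limited and its mechanism is unsettled. Use 1 mL of 1 mg/mL protein in each of glycine, Tris, and Tris with 20 mM calcium chloride, the preferred second choice. Pair each with a blank lacking protein. Add the prehydrolysed precursor at 1:50, leave for an hour, centrifuge at 14,500 × g and wash with water. Assay the liquids to obtain capture, which is 1 − (protein mass in supernatant and wash)/(input mass).

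Repeat the batch in whichever condition captures most. Use a 0.7 μm glass-fibre filter, test the filtrate for protein, then wash the solid and dry it for 24–48 hours. Each milligram of protein should give around 2.5–3.5 mg.

Next, confirm recovery against input, allowing about 0.27 mg of protein per milligram of powder. Under hydrofluoric acid precautions, treat each milligram for an hour with 1 mL of a 1:1 mixture of 50 mM Tris at pH 7 and 190 mM sodium fluoride at pH 2.9, then exchange the buffer.

Finally, challenge both powder and uncoated solution, for example for seven days at 37 °C and for 2.5 hours at 95 °C. Judge them against unstressed fragment using SDS-PAGE, circular dichroism, light scattering and a binding assay.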